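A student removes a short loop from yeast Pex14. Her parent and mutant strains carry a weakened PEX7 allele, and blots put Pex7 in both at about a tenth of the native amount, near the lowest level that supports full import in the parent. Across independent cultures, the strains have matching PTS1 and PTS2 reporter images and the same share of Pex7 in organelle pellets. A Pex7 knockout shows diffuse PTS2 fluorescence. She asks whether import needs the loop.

Question 1. The usual first move is to compare peroxisome-to-cytosol ratios and accept a match as a negative result. Is that sound here?

Answer. It is. She should calculate the ratio for each reporter, average it within each culture, and estimate the difference between mutant and parent with a confidence interval. The knockout confirms that her imaging detects failed PTS2 import.

Question 2. When would such a match mislead, and why does that not apply?

Answer. It misleads when a recycled carrier is plentiful enough to sustain delivery despite a fault, as native Pex7 can be. One then lowers the carrier, retests, and looks for trapping. Her strains already have little more Pex7 than the parent needs, so that reserve is absent, and the pellets give no sign of trapping. Further depletion would risk breaking import in the control.

Question 3. What should she report?

Answer. She should report that the loop is not detectably required for import of either reporter under these conditions, stating the Pex7 level. She needs no additional strains.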